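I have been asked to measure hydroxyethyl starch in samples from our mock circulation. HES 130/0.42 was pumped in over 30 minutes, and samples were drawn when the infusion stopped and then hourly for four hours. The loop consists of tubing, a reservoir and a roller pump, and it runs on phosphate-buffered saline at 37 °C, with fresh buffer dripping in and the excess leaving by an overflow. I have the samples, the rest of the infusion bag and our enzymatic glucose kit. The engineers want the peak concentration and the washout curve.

Can I calibrate against the bag? The kit sees only the unsubstituted glucose released by hydrolysis, so the starch in my samples must have the same degree of substitution as the starch in my standards.

In an infused animal, I could not assume that. Substitution rises in the circulation, probably because lightly substituted material is cleaved and cleared first, and most of the rise is over by the end of a 30-minute infusion. There I would report a total-glucose assay, expecting it to read roughly 15–30% higher from the first sample onward.

This loop, however, contains only buffered saline. There is no amylase to cleave the starch, and an overflow removes all molecules alike. The polymer is merely being diluted, so it still matches the bag. The usual enzymatic assay is right for every sample, including the first.

1. I will dilute the retained infusate in loop buffer to make standards spanning the expected concentrations, with plain buffer as the blank.
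2. I will take equal volumes of samples, standards and blank through our routine preparation together, digesting with hot alkali, precipitating with ethanol, hydrolyzing with acid and neutralizing.
3. I will measure glucose in each hydrolysate with the enzymatic kit and subtract the blank.
4. I will fit the standards' signals against their known HES concentrations. Each sample's concentration is then (signal − intercept)/slope, multiplied by any extra dilution factor.
5. I will dilute and repeat anything that reads above the top standard.
6. I will plot concentration against time, taking the end-of-infusion value as the measured peak.

The engineers can have those values as they stand, with no second assay or correction.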